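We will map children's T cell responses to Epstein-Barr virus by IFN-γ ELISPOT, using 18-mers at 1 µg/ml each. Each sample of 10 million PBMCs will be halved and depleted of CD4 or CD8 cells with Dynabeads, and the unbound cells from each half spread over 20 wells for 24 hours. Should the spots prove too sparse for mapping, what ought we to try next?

Before seeking more blood, look at what the design discards and what it standardises. Reciprocal depletions throw away half of each wanted population, and a compromise stimulus can suit neither of two cell types. Your wells would each represent only 250,000 starting PBMCs, and 1 µg/ml is below the roughly 3 µg/ml that CD8 cells need with 18-mers. Real responders could be scored as negative.

I would next treat the whole sample with anti-CD8 beads, five to ten per expected CD8 cell, for 20 minutes at 4°C, and keep both fractions. The captured cells need neither detachment nor added presenting cells, probably because they present to one another, and give counts close to those of CD4-depleted PBMCs. Confirm this in known responders, since equivalence near the detection limit is uncertain. Put each fraction in 2 ml, and your 20 wells will each hold twice the input.

Give CD8 wells 3.3 µg/ml per peptide. Sparse evidence indicates that either this dose or bead capture costs CD4 cells about two thirds of their spots, so leave them unbound and give them 0.33 µg/ml.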